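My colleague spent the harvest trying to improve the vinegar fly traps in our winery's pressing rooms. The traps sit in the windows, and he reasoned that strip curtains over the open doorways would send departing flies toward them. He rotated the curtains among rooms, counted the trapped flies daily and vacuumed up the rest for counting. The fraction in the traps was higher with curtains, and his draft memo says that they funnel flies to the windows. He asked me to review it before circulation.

The memo's explanation does not yet follow from its evidence. A curtain that stops flies leaving may also stop them arriving. With fewer flies loose in the room, the trapped fraction can rise substantially even while the traps catch less. A significant difference in that fraction would not tell these accounts apart.

He should return to his daily sheets and list trapped, vacuumed and total flies per room-day. For each, he should estimate the curtain-to-open ratio with a confidence interval, adjusting for room and date. The ratio for trapped flies answers his question. Dividing it by the ratio for vacuumed flies, using raw means, gives the pooled fraction's odds ratio and shows which count drove the change.

More trapped flies with an undiminished total would make funnelling plausible. If the catch is flat or down and the vacuumed count has dropped, the memo should read, "Fewer flies were found in curtained rooms, possibly because fewer entered, and improved capture was not demonstrated."

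Other laboratories have mixed findings on such barriers, so he should check entry here, perhaps by filming the doorways.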